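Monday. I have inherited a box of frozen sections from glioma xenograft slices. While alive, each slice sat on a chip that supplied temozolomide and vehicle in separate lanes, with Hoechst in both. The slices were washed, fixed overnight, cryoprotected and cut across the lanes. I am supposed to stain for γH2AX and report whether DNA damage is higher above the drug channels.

I must photograph the Hoechst before any liquid touches these sections. The lanes may have survived fixation, but my first PBS rinse could spread dye to every nucleus and erase them. So I'll warm the slides in a closed box with desiccant, air-dry them in the dark and scan them bare, including their outlines. After staining, I'll match the images by edges and holes, never by γH2AX, and transfer the lane positions for scoring. The evidence for spreading is only qualitative, so I'll also image one spare dry and then wet.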